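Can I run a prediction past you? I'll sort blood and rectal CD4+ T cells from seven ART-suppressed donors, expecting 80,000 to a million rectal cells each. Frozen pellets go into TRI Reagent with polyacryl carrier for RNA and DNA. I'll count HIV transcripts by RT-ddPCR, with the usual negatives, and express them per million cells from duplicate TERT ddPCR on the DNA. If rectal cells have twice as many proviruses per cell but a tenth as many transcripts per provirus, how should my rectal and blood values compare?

Transcripts per cell are proviruses per cell multiplied by transcripts per provirus, so I start with 2 × 0.1 = 0.2. Then I ask whether anything in the handling would move the measured value far from that.

Freezing the pellets breaks membranes, but little RNA should be lost if they go into TRI Reagent before thawing. The polyacryl carrier helps small amounts of nucleic acid precipitate, contributes no template and is essentially inert in these reactions. Residual phenol or ethanol can inhibit enzymes, although washed pellets and endpoint droplet counting make a large effect unlikely. Tube surfaces take proportionally more from small samples, which the carrier limits.

The step I look at hardest is recovering DNA from the interphase and organic phase, since that is usually less complete than recovering RNA from the aqueous phase. Lost DNA means too few cells counted by TERT and inflated transcripts per million cells. Equal losses in both tissues cancel in the comparison. To erase your difference, DNA recovery relative to RNA would have to be about five times worse in rectal samples, and consistently so. Both samples are sorted T cells extracted the same way, and even 80,000 cells contain roughly half a microgram of DNA, ample for TERT. I could believe twofold errors in individual samples, but a systematic fivefold bias is unlikely. Comparing TERT yields, at two copies per cell, with the sorter counts would expose it.

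The smallest samples may also contain only tens to hundreds of proviruses, so rare transcripts could give few or no positive droplets. That adds scatter and detection limits without changing the expected ratio.

I would expect your rectal values to be about one-fifth of the blood values per million CD4+ T cells, despite the higher infection frequency. The difference should be clearest for abundant transcripts, with individual donors scattered around it.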